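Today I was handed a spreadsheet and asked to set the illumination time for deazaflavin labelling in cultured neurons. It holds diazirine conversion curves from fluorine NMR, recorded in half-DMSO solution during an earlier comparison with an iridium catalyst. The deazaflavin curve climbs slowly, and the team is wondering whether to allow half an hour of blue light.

These curves came from a solvent picked to dissolve iridium. In it, photoexcited deazaflavin generates dimethyl sulfone from DMSO and wears out early, so fitting them could make me overexpose the neurons.

I will remeasure in PBS, with stock carryover held to 2% DMSO, sampling at 1, 2, 5 and 15 minutes. I cannot just rescale the old curve, because the slowdown is too sparsely documented. The new curve will give me a starting exposure to check in cells, where oxygen and glutathione can reduce activation.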